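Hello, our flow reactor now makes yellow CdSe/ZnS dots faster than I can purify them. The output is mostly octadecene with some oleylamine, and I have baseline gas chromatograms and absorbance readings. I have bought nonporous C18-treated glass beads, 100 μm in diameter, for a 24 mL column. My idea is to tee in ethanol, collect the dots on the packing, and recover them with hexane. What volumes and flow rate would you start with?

Change the solvent at your tee to methanol before tuning anything else. What anchors dots to that packing is a film of their own oil, and the film needs a surrounding liquid that it will not mix with. Ethanol leaves less film and produces clumps that do not attach by themselves. Expect worse capture with it, although nobody can yet give you a firm figure.

Check your material by swirling it with beads and methanol under a UV lamp. The glow should end up on the glass. Next, inject dye into the column and note the volume needed to recover 99.5% of its total signal, called VE.

Prime with methanol and co-feed 2 mL of crude, staying at or below 10 mL/min. Stop before the luminous zone passes three quarters of the bed. Rinse with roughly 2 VE of methanol. Now ethanol becomes useful, because about 0.5 VE pulls out further oil and ligand. Trim that rinse if fluorescence emerges, then switch to hexane. Each cycle should clean about as well as one manual precipitation.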